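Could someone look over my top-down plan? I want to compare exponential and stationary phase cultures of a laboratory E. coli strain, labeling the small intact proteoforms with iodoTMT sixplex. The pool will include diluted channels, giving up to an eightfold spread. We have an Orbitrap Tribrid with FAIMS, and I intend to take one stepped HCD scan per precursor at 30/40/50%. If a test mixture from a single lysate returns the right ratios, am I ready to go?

Correct ratios won't tell you that you're ready, because they come only from proteoforms that produced reporters. With your settings, those ratios look good while roughly three quarters of cysteine-containing identifications lack a full reporter set. My bet is that energies gentle enough for sequencing are bad at knocking reporters off an intact protein.

Give every precursor two MS2 scans: CID at 25% normalized collision energy to identify it, and HCD at 80% to read the reporters. For a pool like yours, with proteoforms under about 40 kDa, that brings the complete sets up to around 60% of cysteine-containing identifications. You'll identify about 30% fewer proteoforms and still quantify about twice as many.

When you run your test mixture, count the proteoforms that contain cysteine and show all six reporters, and make that your score. Anything without cysteine has no tag, so even the better method will quantify just a quarter to a third of your whole list.

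Your growth phase comparison needs ratios, so switch to the two scans.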